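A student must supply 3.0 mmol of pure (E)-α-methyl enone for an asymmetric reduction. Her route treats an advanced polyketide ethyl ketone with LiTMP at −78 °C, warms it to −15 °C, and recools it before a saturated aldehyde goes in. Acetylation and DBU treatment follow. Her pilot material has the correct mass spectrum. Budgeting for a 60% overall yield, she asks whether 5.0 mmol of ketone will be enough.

Enone yield includes both geometric isomers, whose proportions can depend on enolization temperature.

**Is 5.0 mmol enough?** It probably is not. Exceeding −30 °C can give roughly 3:1 E/Z, leaving 5.0 × 0.60 × 0.75 = 2.25 mmol of E before separation.

**Would extra DBU close the gap?** She cannot count on that, because elimination need not converge on the more stable alkene.

**What should she change?** She should warm the enolate only to −50 °C internally, for 20 minutes. Since few substrates support this guidance, she should check a fresh pilot's E/Z ratio by NMR before budgeting.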